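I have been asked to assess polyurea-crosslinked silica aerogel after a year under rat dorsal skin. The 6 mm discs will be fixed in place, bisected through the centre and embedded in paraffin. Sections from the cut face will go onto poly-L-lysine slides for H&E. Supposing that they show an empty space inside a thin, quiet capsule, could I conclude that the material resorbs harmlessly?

The obvious objection is that the knife missed the implant, but cutting from the bisected centre answers that.

What bothers me is that I would be judging an attached object only after it had been immersed repeatedly. Liquid can undo a hold that sufficed during assembly, and the loss then passes for a property of the sample. In skin permeation tests, loosely weighted microneedles can lift out under a liquid reservoir, making the drug seem unable to cross.

My loose object would be the aerogel slice. If it floated off, I would report resorption, and if it took its adherent cells along, I would also understate inflammation. Both halves of my conclusion could come from the staining rack.

So no, a gap alone would establish nothing. This aerogel survives paraffin processing and cutting, but readily detaches early in staining from poly-L-lysine, silane and Superfrost. I will request egg albumin-coated glass, which holds it through H&E and coverslipping, and record each disc's size at retrieval. Because the evidence for albumin is slight, I will first inspect a trial section and an unimplanted control before dewaxing and after coverslipping. Anything lost between those inspections is an adhesion failure, and I will mark such areas as not assessable.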